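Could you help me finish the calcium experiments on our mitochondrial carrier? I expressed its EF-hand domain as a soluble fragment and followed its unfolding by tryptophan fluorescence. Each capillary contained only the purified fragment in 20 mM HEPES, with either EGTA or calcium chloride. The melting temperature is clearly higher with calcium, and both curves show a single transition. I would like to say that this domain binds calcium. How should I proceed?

A comparison of EGTA with calcium reports on everything in the sample that responds to divalent cations. This causes trouble in transport assays using anionic liposomes in low salt. There, chelation can stop uptake, apparently by destabilising the bilayer, and restoring calcium imitates regulation unless magnesium is present throughout.

Your capillaries hold a soluble fragment with no lipid, and the signal comes directly from the protein. There is no bilayer to support, so the ordinary comparison is appropriate, and the higher melting temperature is good evidence of binding.

1. Repeat the melts with an independent protein preparation, keeping the concentration and heating rate constant.
2. Confirm that the samples have the same pH, since this affects stability too.
3. Run a calcium series and plot the melting temperature against concentration. A ligand that prefers the folded state should raise it progressively.
4. Use isothermal titration calorimetry if you also need affinity and stoichiometry.

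Report that calcium binds and stabilises the domain. Whether that binding changes transport is a separate question for the whole carrier.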